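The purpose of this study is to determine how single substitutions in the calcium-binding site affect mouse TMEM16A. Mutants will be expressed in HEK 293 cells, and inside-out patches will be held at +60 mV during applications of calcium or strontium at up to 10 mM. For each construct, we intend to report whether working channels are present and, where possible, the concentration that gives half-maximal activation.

No construct will be judged nonfunctional from its calcium or strontium records. In this preparation, 10 mM calcium fails to open D734R, and 10 mm strontium fails to open D734A, D734C or D734R, although millimolar cadmium opens each robustly. Cadmium is some thousandfold less potent than calcium on wildtype, but single substitutions at E698, E701, E730 and D734 shift its EC50 far less than they shift those of the other two ions.

Testing will proceed in this order.

1. High calcium will be the initial test of function. A clear, reversible response will suffice, as is expected for most constructs.
2. Any construct that stays silent in high calcium or strontium will be tested with 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2. No EGTA or other chelator will be included. Micromolar doses will not be substituted, because 100 µM does little even to wildtype.
3. The solution will be applied to the cytoplasmic face at +60 mV, and the preceding baseline will be subtracted from the current.
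4. A response will be accepted when it reverses on washout and untransfected patches show no equivalent current.

An EC50 will be reported only for curves that approach a plateau. Cadmium currents will not serve as maxima for normalization, since some mutants also lose cadmium sensitivity and fall short of saturation at 10 mM.

Whether cadmium succeeds by requiring fewer ligands or through a second, low-affinity site remains an open question. We will therefore draw no inference from it about the integrity of the calcium site, or about binding versus gating.

Constructs silent in every solution will be reported as inconclusive. Those that respond to cadmium will be reported as working channels with impaired activation by whichever ion failed to open them.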